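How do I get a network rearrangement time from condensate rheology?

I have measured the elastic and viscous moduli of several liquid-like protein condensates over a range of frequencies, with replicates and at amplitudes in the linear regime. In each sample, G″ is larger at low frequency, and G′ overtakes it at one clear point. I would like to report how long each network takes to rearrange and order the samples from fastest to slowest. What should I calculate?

Condensate moduli often contain two relaxations: a fast one attributed to chain conformational motion and a slow one attributed to network reconfiguration. You want the slow one, and even a single clean crossing may not locate it.

The inverse crossover frequency, 1/ωx, approximates the slow time only when the fast mode's viscosity is comfortably below a quarter of the slow mode's. Above that, it lies nearer the fast time and can be severalfold to over tenfold too short. Your ranking could then compare different motions in different samples.

1. Express frequency in rad/s, multiplying hertz by 2π.
2. Fit both moduli together to two Maxwell components: G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], for i = 0 and 1. Share the viscosities ηᵢ and times τᵢ between the curves, keep them nonnegative, and require τ₀ < τ₁. Use logarithmic or error-weighted residuals and several starting guesses.
3. Compare simpler models using residuals and an information criterion. If τ₀ is indistinguishable from zero, fix it there, leaving η₀ω in G″. Keep just one mode if that suffices.
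4. Bootstrap over replicates, and confirm that 1/τ₁ falls within your measured range. If τ₁ is poorly constrained, measure lower frequencies.
5. Check that η₀ + η₁ matches G″/ω at low frequency and roughly matches the viscosity from tracking embedded beads.
6. Report and rank by τ₁, also giving τ₀ and η₀/η₁. Leave differences within uncertainty unresolved.

How often the crossover misleads is uncertain, but your fitted η₀/η₁ will show whether it does for you. The molecular meaning of each mode is inferred, and gels, rapidly aging samples or broad spectra may have no single reconfiguration time.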